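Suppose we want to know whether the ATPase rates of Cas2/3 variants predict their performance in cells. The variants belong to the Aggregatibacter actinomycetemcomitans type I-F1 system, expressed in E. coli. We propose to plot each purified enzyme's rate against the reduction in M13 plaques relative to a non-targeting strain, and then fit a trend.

Observed protection combines Cascade's effect with whatever Cas2/3 adds. Cascade alone suppresses M13 plaques, so dead variants can score highly and flatten the trend.

Instead, transform with multicopy plasmids and define I as non-target divided by target colonies per microgram. Cascade plus empty vector still gives partial interference, C, so a variant's additional effect is I/C. Wild type, with interference W, adds W/C. Relative activity on a logarithmic scale is therefore log(I/C)/log(W/C).

Measure all three in matched triplicates, require W to exceed C well beyond scatter, and fit this score against ATPase rate.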